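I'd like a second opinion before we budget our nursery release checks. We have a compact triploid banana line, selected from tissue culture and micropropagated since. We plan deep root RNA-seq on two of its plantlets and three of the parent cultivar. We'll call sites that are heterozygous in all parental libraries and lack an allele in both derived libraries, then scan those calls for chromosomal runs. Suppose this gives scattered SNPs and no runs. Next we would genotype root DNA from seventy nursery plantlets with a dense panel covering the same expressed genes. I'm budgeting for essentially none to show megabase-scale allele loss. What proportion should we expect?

What would finding no runs actually exclude? In a triploid, deleting one homologue erases an allele only where that homologue carried the sole copy, perhaps a third of heterozygous sites. Several megabases should still contain many informative expressed genes, so deep RNA-seq ought to reveal a deletion shared throughout both root samples. The matching DNA panel covers the same territory, so coverage isn't my main concern.

The weak point is requiring loss in both plantlets. That finds changes fixed in the line, whereas the nursery check counts changes in any individual. If 30 percent of plantlets carried a particular deletion, both sequenced plants would carry it only 9 percent of the time. Even at 50 percent, the screen would miss it three times in four. Different deletions in the two plants would also be discarded. Had each been individually clean, two observations would still allow a frequency approaching 80 percent at the usual confidence limit.

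So expecting zero rests on clonal uniformity, which I doubt here. Banana varies in culture, and triploidy cushions large deletions. Shoots arise from multicellular meristems, so a selected line can be chimeric, with repeated subculture sorting its cell lineages into different plantlets. An early deletion could thus reach many descendants without any high mutation rate. Roots sample only some of those lineages, and consistent compactness says little about losses elsewhere in the genome.

Before fixing the budget, I would rescan each derived library separately against the parent, looking for regional shifts in allele ratios as well as complete loss. A positive would be informative, although a negative would still leave the seventy necessary.

I'm confident this design cannot justify essentially none, and much less sure of the true proportion. I would provisionally budget for a substantial minority, around 10 to 30 percent, or seven to twenty-one plantlets, as a planning allowance that the nursery genotyping must replace.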